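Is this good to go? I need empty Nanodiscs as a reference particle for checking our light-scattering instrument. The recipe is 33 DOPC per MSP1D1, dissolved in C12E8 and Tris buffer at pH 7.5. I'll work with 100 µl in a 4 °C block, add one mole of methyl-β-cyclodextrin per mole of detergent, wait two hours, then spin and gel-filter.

Best answer: Not quite, because you're forcing a sudden change on a system that is cold and has to reorganise in response. Where the response lags behind the change, the products can end up uneven.

Here, lipid exchange probably falls behind detergent capture. You should expect fewer good discs and a broad peak shifted towards larger particles. With that as your reference, you could blame the instrument for a spread that is really in the sample.

DOPC remains fluid at 4 °C, but cyclodextrin-driven assembly needs warmth as well, and a long cool wait is no substitute. Keep your ratios and set the block to 30 °C. Preheat the tube for 5 minutes, add the whole dose with immediate mixing, and give it 10 minutes. Move to 4 °C afterwards for the spin and gel filtration, and keep the centre of the peak.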